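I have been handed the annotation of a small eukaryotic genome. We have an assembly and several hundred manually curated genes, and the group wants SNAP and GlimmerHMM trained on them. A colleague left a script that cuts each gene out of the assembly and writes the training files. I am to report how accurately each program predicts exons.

That script must keep some DNA on either side of each gene, and I shouldn't inherit its choice. Flank length can matter as much as gene count. With a large training set, SNAP can lose up to about ten points of exon sensitivity and specificity at 1,000 bases compared with 250, while GlimmerHMM may hold steady or gain slightly. The evidence is thin, so I need my own comparison for each program.

First I'll reserve one chromosome's curated genes for testing, and separate genes for tuning. Then I'll export the remainder with 250, 500 and 1,000 bases per side, shifting exon coordinates and checking that none disappear. Both programs get trained on all three exports and run across the tuning chromosomes.

I'll score only between curated start and stop codons, since predictions elsewhere could be real. Exons matching at both boundaries, divided by reference exons, give sensitivity. Dividing by predicted exons gives specificity.

Each program keeps its own best length, provided the ranking survives resampling the training genes. Finer settings come afterward, and I'll score the test chromosome once.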